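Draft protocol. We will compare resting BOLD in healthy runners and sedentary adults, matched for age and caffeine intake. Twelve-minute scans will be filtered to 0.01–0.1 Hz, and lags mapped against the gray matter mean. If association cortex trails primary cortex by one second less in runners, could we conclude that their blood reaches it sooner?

Comments. Age would be the usual suspect, but the groups are matched. Notice instead that the measured delay adds time spent arriving to time spent reacting. A change in such a sum is easily credited to the wrong term, especially when the ignored term varies more.

Arterial arrival differs across healthy cortex by roughly half a second, while hemodynamic responses differ by seconds. Quicker local responses in runners could thus be mistaken for faster delivery.

Cortical lags most likely reflect mainly response timing. Simultaneous stimulation can produce a similar pattern, and individual networks contain it, so removing the global signal offers no cure. The literature is divided, so test this here.

1. Add a wide-field checkerboard, 6 seconds on and 24 off.
2. Correlate its centered lag map with the resting map over activated voxels. Agreement would show that travel is unnecessary there.
3. Measure arrival separately, with multi-delay arterial spin labeling, before claiming faster delivery.
4. Otherwise, report a probable difference in hemodynamic response timing.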